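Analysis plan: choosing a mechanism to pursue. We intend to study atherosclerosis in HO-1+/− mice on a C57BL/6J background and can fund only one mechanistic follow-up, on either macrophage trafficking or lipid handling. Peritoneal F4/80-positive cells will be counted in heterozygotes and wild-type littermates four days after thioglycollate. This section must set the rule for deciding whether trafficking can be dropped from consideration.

The obvious rule would drop trafficking if the counts match. That would discard a real defect, because HO-1+/− macrophages accumulate normally by day 4 yet migrate less in transwells.

Each genotype will therefore receive 1.25 µg LPS or PBS intraperitoneally on day 4, with lavage four hours later. We will compare the falls in count through the genotype-by-treatment interaction. Regardless of that result, equal numbers of live, LPS-unexposed macrophages will undergo transwell testing with and without MCP-1. Trafficking will remain a candidate unless both comparisons closely match wild type.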